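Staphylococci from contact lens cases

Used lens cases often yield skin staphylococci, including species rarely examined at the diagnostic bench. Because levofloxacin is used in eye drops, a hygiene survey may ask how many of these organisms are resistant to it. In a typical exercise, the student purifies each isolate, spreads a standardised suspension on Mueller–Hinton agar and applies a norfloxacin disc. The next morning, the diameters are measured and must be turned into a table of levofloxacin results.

A diameter is informative only when you know what is normal for the organism. The genus-wide screen passes anything from 17 mm upwards, but *Staphylococcus pettenkoferi* ordinarily gives about 36 mm. A resistant isolate can lose more than 10 mm, measure 22–25 mm, and pass on a technically perfect plate.

Name the species first, and then compare the zone with others from that species. If it passes but falls well short of its fellows, withhold the inferred result and measure the levofloxacin minimum inhibitory concentration (MIC). EUCAST version 15 classes values above 1 mg/L as resistant. Verify any conflict with a second method, and let confirmed resistance stand.

For *S. pettenkoferi*, a zone under roughly 30 mm is a cautious reason to test, although the figure is unvalidated and rests on little evidence. To check it, plot zones against MICs using one isolate per lens wearer, and see where the cluster of large zones ends. Other uncommon species need their own plots. In well-validated species such as *S. aureus*, use the screen as written.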